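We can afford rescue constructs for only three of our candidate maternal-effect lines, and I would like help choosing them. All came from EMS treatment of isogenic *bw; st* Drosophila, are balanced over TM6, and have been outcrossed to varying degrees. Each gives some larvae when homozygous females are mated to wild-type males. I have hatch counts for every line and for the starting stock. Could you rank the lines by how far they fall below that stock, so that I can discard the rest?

Keep every line for now, because that ranking could discard your best candidate. The starting stock may hatch only about half its eggs, apparently because many never finish their first mitosis. This rests on little evidence, so look at your own counts. An outcrossed line could have shed that defect, retained a real maternal effect, and still score no deficit. No fixed subtraction will repair this.

First, measure hatching from each line's TM6 sisters alongside the parent. Ranking against sisters alone could reward background defects that the balancer masks.

Where the controls disagree, collect at least 150 eggs per cross, fixed around 50 and 90 minutes after laying, and score mitotic cycles with DAPI. Run an ordinal regression on genotype and collection time, testing the three ordered pairwise P values against 0.0167, 0.025 and 0.05 until one fails. Repeat with the parent's arrest class removed from all genotypes, recording both results and the fractions removed.

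Prioritize lines that still differ from both controls once those controls agree. Lines failing only at the parent's stage remain unresolved, so outcross them further before discarding any.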